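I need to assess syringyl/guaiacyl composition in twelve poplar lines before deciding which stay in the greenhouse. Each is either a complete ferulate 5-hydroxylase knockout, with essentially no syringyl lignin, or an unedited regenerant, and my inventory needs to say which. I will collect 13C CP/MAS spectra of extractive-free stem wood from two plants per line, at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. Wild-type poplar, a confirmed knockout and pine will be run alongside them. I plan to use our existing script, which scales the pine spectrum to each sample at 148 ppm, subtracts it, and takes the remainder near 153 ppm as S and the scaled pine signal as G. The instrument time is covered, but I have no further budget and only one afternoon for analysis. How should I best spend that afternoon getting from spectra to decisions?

The peak near 153 ppm comes mainly from carbons 3 and 5 of etherified syringyl units. In free phenolic syringyl units those carbons move to about 148 ppm, where my script treats everything as guaiacyl. It will therefore subtract too much pine and tend to understate S/G, and cross polarization adds its own unequal weighting. That would matter if I were reporting compositions, but my inventory only asks whether syringyl lignin is there. Unedited poplar is rich in it, mostly etherified, so I expect a large remainder even after oversubtraction.

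Could a knockout show a convincing remainder anyway? Etherified guaiacyl units contribute a shoulder in that region, and pine lignin will not match knockout poplar exactly, so I should not expect zero. But my confirmed knockout will show how large that mismatch is. Tannins can contribute near 154 ppm, though extracted stem wood should contain far too little to imitate a wild-type syringyl peak. Poplar's p-hydroxybenzoate has its oxygenated ring carbon near 162 ppm, clear of the region. At 50 MHz, spinning at 7 kHz puts sidebands 140 ppm from their parents, so those from the aromatic and carbonyl carbons miss it too.

Differences in lignin content or rotor filling should largely cancel when I divide S by G. Partial knockouts would make the bias more troublesome, but these lines are all either complete knockouts or unedited. I am confident that they will fall into two well separated groups, and I cannot see deconvolution or a correction factor moving any line from one to the other.

I will use the script as it stands. I will run the samples and references through it together, plot the apparent S/G for both plants of each line beside the wild type and confirmed knockout, and assign each line to the reference it matches. Then I will enter knockout or unedited in the inventory and decide which plants stay. That should take well under the afternoon.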